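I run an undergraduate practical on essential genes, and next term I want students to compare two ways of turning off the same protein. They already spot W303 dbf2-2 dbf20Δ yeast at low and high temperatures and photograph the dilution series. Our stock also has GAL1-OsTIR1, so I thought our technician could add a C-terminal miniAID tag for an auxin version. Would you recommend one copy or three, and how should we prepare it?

Use three copies, but have your technician introduce and sequence-verify CDC14-TAB6-1 beforehand. Either tag length makes your present stock inviable with no inducer at all, since the impaired kinase has no backup. This dominant mutation relaxes Cdc14 anchoring downstream, allowing tagged cells to thrive until they receive galactose and auxin together. Select at 25°C, then test at 30°C on 2% raffinose and 1% galactose, with and without 0.1–0.25 mM auxin. Include the untagged bypass strain, and recheck your heat plates, because the bypass also eases temperature sensitivity.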